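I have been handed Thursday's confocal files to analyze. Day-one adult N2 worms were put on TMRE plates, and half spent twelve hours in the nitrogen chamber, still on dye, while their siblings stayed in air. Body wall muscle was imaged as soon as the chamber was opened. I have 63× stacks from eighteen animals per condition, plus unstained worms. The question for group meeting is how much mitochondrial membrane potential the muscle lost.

Before I average anything, I need to know what is holding the dye. Hypoxia this severe produces mitochondrial protein aggregates, even in N2, and TMRE stains them as puncta. The air controls will have few, so the extra light falls mostly in the group where I am looking for a loss. It could hide depolarization or even suggest a gain. The main job, then, is to take the puncta out of the potential measurement and count them on their own.

I'll first check that the stacks are unsaturated and resolve spots within mitochondria. The unstained worms give me a constant background to subtract. I'll read intensities from individual in-focus slices and keep maximum projections for counting, since they favor bright spots.

My mitochondrial mask has to be generous, or I'll lose the dim mitochondria I care about. A potential-independent marker would have helped, but these worms have none.

Next I'll detect compact spots that outshine the adjoining mitochondrion. I'll annotate some images blind, tune size, roundness and local contrast to match, and lock the settings for both groups. Each spot gets dilated by about one optical resolution width and cut from the mask.

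For each worm I'll take the median of what remains, which tolerates a few missed spots, and divide by Thursday's air control value. Puncta per field and excluded area fraction get their own panels.

Then I'll inspect the overlays, where controls should lose very little, and compare the group difference with and without exclusion and across detection settings. The size of the bias isn't established, so I need to see it in our data.

I should also request two controls. An aggregate reporter strain will show whether I am discarding polarized mitochondrial fragments. FCCP should collapse the retained signal, and I'll note whether puncta persist, since it is unknown whether their staining depends on potential.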